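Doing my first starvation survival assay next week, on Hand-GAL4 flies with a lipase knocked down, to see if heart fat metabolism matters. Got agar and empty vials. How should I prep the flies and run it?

Use age-matched, well-fed adults on 1% agar in water, and count deaths at least three times a day. Rear all genotypes at the same modest density on one food batch, because larval crowding changes fat stores. If you haven't set the crosses, do it now and push the assay back, as you need about 17 days. Include driver-only (ideally with a control hairpin) and RNAi-only controls in a matched background.

Collect adults over 24 to 48 hours, let them mate for two days, then separate the sexes under brief CO2 into groups of 15 to 20. Give them at least two more days on food and start at five to seven days old. Aim for five or six vials per genotype and sex, and repeat with independent crosses.

Boil the agar until clear and pour about 5 mL per vial the day before. Let the condensation dry so flies don't stick, then plug and bag the vials. The agar supplies water, without which you'd be measuring desiccation. Wet filter paper also works but dries out more easily.

Flip flies in without anesthesia, at the same time of day for every run, and keep them at 25°C and about 60% humidity on a 12:12 light cycle. Code the vials and score every four to six hours once deaths begin, tapping to confirm that motionless flies are dead. Replace the agar every two days and censor escapees. Males often last about two days and females three or four, so a quick pilot with spare flies helps you keep peak deaths in daytime. If you have activity monitors, they remove the overnight gaps. Compare Kaplan-Meier curves by log-rank test, keeping sexes separate.

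Freeze some siblings at time zero and 24 hours for triglyceride measurements, which distinguish different starting stores from slower fat use. Hand-GAL4 also expresses in pericardial nephrocytes, gut muscle and wing hearts, so confirm any effect with tinC-GAL4 and a second hairpin before attributing it to the heart. Glance at the wings when collecting, too. Yours may well be normal, but blistered or torn wings may trap flies, so if you see them, clip both wings in all groups, controls included, on the day of eclosion.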